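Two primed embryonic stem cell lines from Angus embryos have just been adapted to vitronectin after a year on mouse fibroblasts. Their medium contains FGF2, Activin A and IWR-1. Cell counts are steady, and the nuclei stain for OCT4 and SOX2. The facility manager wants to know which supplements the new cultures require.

Retest IWR-1 by combining withdrawal with WNT activation. Marker loss requires both sensitivity and sufficient signal. Feeders probably supply that signal, making IWR-1 necessary there. Removing them should therefore remove the need while preserving sensitivity. To separate the two, compare 2.5 µM IWR-1, 3 µM of the activator CHIR99021, both and neither, with feeder withdrawal as a positive control. On vitronectin with both growth factors, expect OCT4 and SOX2 to last at least four passages except with CHIR99021 alone. Evidence is short-term and inconsistent across labs, so confirm this in each line.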